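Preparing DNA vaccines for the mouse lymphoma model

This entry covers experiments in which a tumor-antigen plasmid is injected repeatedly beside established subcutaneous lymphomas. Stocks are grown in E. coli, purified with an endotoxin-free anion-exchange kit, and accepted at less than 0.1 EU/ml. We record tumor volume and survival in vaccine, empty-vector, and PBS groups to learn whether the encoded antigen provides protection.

Extract every stock with Triton X-114, even when it passes the endotoxin test. Bacterial immunostimulants that the test misses can slow tumors or supply an unintended adjuvant, and their activity is easily mistaken for a CpG response. Use endotoxin-free reagents throughout.

1. Process vaccine and empty vector side by side, because unequal purity could pass for an antigen effect.
2. Equilibrate the detergent with ten volumes of TE, pH 8.0, for six hours at 4°C and then overnight at 37°C. Save the lower layer and discard the turbid interface. Do this three times so that it separates cleanly, and store it at 4°C.
3. Make the DNA 0.8 mg/ml in TE. Add sodium acetate, pH 5.2, to 0.3 M, which provides salt for the later precipitation.
4. Add 0.03 volumes of detergent, vortex, and leave on ice for 15 minutes so that it disperses fully.
5. Incubate at 37°C for ten minutes to form two phases. Spin for two minutes at 400 × g at room temperature, as a cold rotor would merge them again.
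6. Move the upper phase, which holds the DNA, into a clean tube. Perform steps 4 to 6 three times altogether to reduce carryover.
7. Recover the plasmid with 0.7 volumes of room-temperature isopropanol, and wash the pellet in cold 70% ethanol. Allow one to two days in TE at 4°C for it to dissolve, then dilute in PBS.
8. Pilot PBS against extracted and kit-only vector of the same batch, dose, and supercoiled fraction, because this precaution rests on limited evidence. Judge by growth curves, since survival and endotoxin readings may show no difference. Investigate DNA sensing if a delay outlasts extraction.
9. Compare the vaccine chiefly with extracted vector, since clean DNA can still be mildly stimulatory. If using polyethylenimine, include an empty-vector complex group, because extraction does not remove carrier effects.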